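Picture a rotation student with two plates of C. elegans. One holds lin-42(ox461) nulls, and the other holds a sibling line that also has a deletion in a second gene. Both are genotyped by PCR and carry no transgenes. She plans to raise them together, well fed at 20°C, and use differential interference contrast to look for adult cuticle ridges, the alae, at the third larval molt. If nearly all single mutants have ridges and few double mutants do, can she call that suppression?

Yes, she can. Let's think about when you would hesitate over such a result. In this null, certain skin reporters take away early alae by themselves. The seam marker scm::gfp, known as wIs51, removes them from nearly all animals, and mlt-10::gfp, or mgIs49, leaves only about a quarter with ridges. Had one of those come along in her cross, she could be giving the deletion credit for the reporter's work.

Now look at her genotypes. There is no transgene on either plate, and her optics show the cuticle directly. There is no reporter to interfere, so she has no additional strain to build.

She does the ordinary experiment. She selects larvae at the third molt by their vulval invagination, since age is a poor guide in these nulls. She scores twenty or more from each line as having absent, partial or complete alae, and compares the fractions with any ridges and with complete ones. If she sees that large drop, she reports that the deletion line suppresses precocious alae.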